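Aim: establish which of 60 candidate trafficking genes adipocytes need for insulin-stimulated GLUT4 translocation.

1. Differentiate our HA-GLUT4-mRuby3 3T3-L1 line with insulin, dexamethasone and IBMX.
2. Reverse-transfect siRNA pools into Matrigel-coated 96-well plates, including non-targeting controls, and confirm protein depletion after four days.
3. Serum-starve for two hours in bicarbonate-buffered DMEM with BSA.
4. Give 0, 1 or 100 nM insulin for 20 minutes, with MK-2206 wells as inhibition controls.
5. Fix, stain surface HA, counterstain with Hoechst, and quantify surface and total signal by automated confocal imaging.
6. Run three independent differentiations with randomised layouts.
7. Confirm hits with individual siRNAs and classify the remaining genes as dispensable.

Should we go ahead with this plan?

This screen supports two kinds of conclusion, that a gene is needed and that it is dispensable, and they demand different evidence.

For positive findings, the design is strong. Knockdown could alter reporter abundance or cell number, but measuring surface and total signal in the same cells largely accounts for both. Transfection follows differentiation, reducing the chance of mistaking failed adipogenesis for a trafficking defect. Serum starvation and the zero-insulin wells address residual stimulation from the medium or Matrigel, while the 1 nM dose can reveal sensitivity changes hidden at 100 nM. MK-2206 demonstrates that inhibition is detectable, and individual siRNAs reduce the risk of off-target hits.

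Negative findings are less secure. Depletion is being confirmed, but would this reporter respond to losing a gene that native GLUT4 needs? The line carries a doubly tagged transporter, made from an introduced promoter on top of the endogenous pool. Extra cargo or altered sorting could keep it reaching the surface when the normal route is impaired, and dividing by total signal could cancel out a loss of transporter. A good insulin response and MK-2206 inhibition show that signalling reaches the reporter, without showing that it depends on the same trafficking proteins. Any such false negatives would recur in every differentiation and never be followed up.

Use the screen to find hits, but retest the non-hits in parental 3T3-L1 adipocytes at the same insulin doses, measuring total GLUT4 and surface staining with a validated antibody to its extracellular region. Until then, conclude only that the reporter was unaffected.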